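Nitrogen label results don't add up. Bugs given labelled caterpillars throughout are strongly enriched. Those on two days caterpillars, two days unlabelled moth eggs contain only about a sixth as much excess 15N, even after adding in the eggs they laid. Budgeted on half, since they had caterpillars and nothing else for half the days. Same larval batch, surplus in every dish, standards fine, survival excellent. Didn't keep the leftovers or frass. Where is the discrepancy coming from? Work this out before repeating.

Most likely the bugs filled up on moth eggs and ate few caterpillars in between. My budget assumed half the days meant half the intake, but well-fed bugs can wait out two days of less preferred prey. Eating a third as much on caterpillar days would give a sixth.

1. Lower intake is the first thing to test. I'll run both schedules for eight days with about ten bugs each, housed singly, counting kills and weighing dried remains against larvae from predator-free dishes. Fewer kills or half-drained carcasses would confirm it, and I'd then budget on nitrogen actually eaten.

2. Greater excretion could contribute, since protein-rich eggs may speed nitrogen turnover. I'll line the dishes with glass fibre filters and analyse the frass. Similar intake with proportionally more label in the frass would mean adding a loss term.

3. A calculation slip is less likely, but I can check today. I need total excess 15N, from atom fraction excess times nitrogen content, for bodies and laid eggs alike, because unlabelled food dilutes enrichment.

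For the repeat, I'll keep leftovers and frass, and sample bugs at each switch. If I need equal contributions, I'll ration the moth eggs, or fall back on labelled versus unlabelled caterpillars, which removes preference altogether.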